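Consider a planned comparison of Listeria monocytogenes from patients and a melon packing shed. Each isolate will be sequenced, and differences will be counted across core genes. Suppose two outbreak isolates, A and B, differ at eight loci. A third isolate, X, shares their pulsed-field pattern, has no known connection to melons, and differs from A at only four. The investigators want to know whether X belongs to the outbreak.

Differences accumulate along branches, so distance approximates the path length between isolates. Let A carry one change since the outbreak ancestor and B seven. Let X branch off earlier, three changes away from that ancestor. Then d(A,B) = 1 + 7 = 8, d(A,X) = 1 + 3 = 4, and d(B,X) = 10.

Any cutoff linking A with B therefore admits X. UPGMA, which assumes equal rates, also joins A to X first. Such misplacement occurs in Listeria ST5 core genome trees, although unequal rates are only a possible explanation.

Neighbor joining corrects for each isolate's overall divergence. For n isolates, it joins the pair minimizing Q(i,j) = (n − 2)d(i,j) − R(i) − R(j), where R sums an isolate's distances to all others. With an outgroup added, this example groups A with B.

So apply neighbor joining to assembly-based or combined calls, ignoring missing loci pairwise. Include cases, unrelated pattern matches, about fifty shed isolates and an outgroup of the same sequence type. Count X only if a whole-genome phylogeny confirms it inside the clade and exposure evidence fits.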